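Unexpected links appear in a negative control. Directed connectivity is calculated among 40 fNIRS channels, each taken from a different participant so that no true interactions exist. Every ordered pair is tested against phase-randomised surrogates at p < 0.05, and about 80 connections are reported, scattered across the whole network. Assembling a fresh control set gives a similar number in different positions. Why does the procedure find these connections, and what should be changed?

These are the false positives expected from uncorrected multiple testing. Forty channels give 1,560 ordered pairs, and 5% of that is 78. Finding about 80 in changing positions suggests that the individual tests are well calibrated.

Apply Benjamini-Hochberg false discovery rate correction across all pairs. This needs fine p-value resolution, because the strictest threshold is about 0.00003, requiring over 31,000 surrogates to reach.

A cheaper, stricter option is to generate about 1,000 surrogate datasets, record the largest standardised connectivity value in each, and use the 95th percentile of those maxima as the threshold. With either correction, roughly 95% of fresh control sets should contain no links. Use the same procedure on the real data.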